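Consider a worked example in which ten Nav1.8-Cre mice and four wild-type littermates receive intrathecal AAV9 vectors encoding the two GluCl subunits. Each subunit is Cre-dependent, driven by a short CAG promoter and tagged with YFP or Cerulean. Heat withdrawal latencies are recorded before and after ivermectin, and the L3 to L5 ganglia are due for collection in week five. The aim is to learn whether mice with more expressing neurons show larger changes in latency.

This comparison depends on a reliable count, which anti-GFP staining may not supply. By this route, protein levels can be too low to distinguish expressing neurons, and misclassification would weaken the correlation. Use RNAscope with an eGFP probe instead, confirming beforehand that it matches both tags.

Pretreat fixed, RNase-free cryosections with peroxide and protease, hybridise at 40°C for two hours, amplify, and develop with Fast Red alongside a neuronal stain. Verify RNA preservation with a positive-control probe. At identical microscope settings, accept a neuron as positive if it lies more than two standard deviations above the mean background of negative-probe sections. Calculate the positive share of at least 300 or so neurons per mouse.

The four injected littermates provide the estimate of leak. In the Cre mice, positives should be mainly small to medium in size, and cord sections should be probed for spread.

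The result describes mRNA for either subunit, without proving that complete channels form. How much antibodies miss has not been quantified; staining adjacent sections will show whether they suffice for a particular preparation.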